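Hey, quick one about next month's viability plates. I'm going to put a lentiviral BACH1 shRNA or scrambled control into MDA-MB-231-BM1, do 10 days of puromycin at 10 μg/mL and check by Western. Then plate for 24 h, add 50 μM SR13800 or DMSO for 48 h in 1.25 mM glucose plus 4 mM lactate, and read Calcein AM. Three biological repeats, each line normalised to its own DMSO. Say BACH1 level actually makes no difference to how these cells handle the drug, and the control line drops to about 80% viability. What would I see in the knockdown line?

You'd see about 80% in the knockdown line too, relative to its own DMSO wells. The Western would show less BACH1, but the two drug responses would overlap within experimental scatter. With three repeats, something like 77% against 83% would be unremarkable.

The raw Calcein signals might differ if the knockdown cells attach or grow a little differently, but normalising each line to its own DMSO takes out that baseline difference, as long as the readings stay in the linear range.

Could the hairpin or the selection shift sensitivity on its own? Both lines get lentivirus and the same ten days of puromycin, so those effects are largely shared, and a pool of many transduced cells averages out individual integration sites. The scrambled control doesn't share the hairpin's particular off-targets, but one of those would have to change something that matters to this drug, such as MCT1, MCT4 or reliance on lactate, strongly enough to show above the noise. That's possible for any hairpin, but nothing here makes it the expected outcome. It would be worth pursuing with a second hairpin or a rescue if you saw a difference and wanted to credit it to BACH1.

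Under your assumption, SR13800 should cut the live-cell signal by roughly a fifth in both lines, giving two bars of about the same height and no reproducible interaction between knockdown and drug.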